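Add up all the photons from one dim retinal cell before fitting their decay, and the fluorescence lifetime comes out longer than it does from small patches of pixels. Possibly the sparse patches miss the late photons. What strikes me in this reading is that both fits pass their quality checks.

My other reading is on teeth. A third molar can exceed the size predicted from its neighbours when judged by length, yet fall short by area, because width follows its own trend along the jaw. Neither measure is known to be better. In both fields, a decision made once, before the statistics, moves the answer in a way that the statistics never register.

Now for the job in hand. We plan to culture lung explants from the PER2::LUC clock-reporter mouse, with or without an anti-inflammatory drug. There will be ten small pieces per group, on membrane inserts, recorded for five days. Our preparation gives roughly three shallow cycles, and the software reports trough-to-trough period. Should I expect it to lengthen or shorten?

Using troughs is my decision made once, like picking tooth length. I can't predict the sign from this, but I suspect that whichever sign appears will look firmer than it is. Among three troughs, a two-hour displacement of the last becomes an hour of apparent period change. Nor can I count on a steady offset that cancels between groups, since the drug might alter the waveform.

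In faintly cycling cell lines, different estimators can support significant lengthening and shortening at once, probably because the shape varies between cycles. I need to find out whether our explants do that too. I'll take hours 24 to 96 of every trace and calculate period by damped cosine fit, peaks, troughs, rising crossings and falling crossings. Each gets its own permutation test, with Bonferroni correction, and all five differences go in the report. If they share a direction, I'll state it with the range of sizes. If significant ones pull against each other, I'll say that we couldn't establish a consistent period change.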